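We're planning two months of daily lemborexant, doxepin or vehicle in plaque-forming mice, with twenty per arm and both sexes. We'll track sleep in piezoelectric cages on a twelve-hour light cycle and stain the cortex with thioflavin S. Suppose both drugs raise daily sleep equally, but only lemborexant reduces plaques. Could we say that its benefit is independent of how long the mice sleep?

**Best answer:** You'd be treating a tie on an indirect score as a tie on the thing itself. Competitors can reach the same number by different means whenever an unrelated tendency also earns credit. In bioinformatics, software that mostly predicts proteins sticking to themselves can rival software that finds new partners, simply because self-binding is a safer bet.

Your sensor gives credit for keeping still and breathing evenly. A sedating antihistamine probably earns some of that while the mouse is awake, and the limited evidence does show greater overestimation with doxepin, particularly in the dark phase. Doxepin might leave plaques untouched because it added little real sleep, which is the very explanation you'd be discarding.

So no, equal piezo gains can't rule out duration. You could write that plaque burden differed despite similar piezo estimates. To go further, record EEG/EMG in a subset on vehicle and each drug, using your actual doses and schedule, and examine light and dark phases separately. Call the drugs matched only if the confidence intervals for total and NREM sleep exclude differences that are sizeable relative to the gain. If they don't, use EEG to choose new doses.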